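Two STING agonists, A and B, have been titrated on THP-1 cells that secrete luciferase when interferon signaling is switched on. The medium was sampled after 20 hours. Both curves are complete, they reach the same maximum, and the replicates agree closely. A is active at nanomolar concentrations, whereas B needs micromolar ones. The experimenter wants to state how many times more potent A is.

Luciferase in the medium sums earlier secretion, so each EC50 reflects speed too. A slow agonist can keep gaining apparent potency after a fast one settles.

Write R = EC50_B/EC50_A and, for each compound, S = EC50(early)/EC50(late). Substitution gives R(late) = R(early) × S_A/S_B. Unequal shifts therefore move the answer, potentially by tens of times.

Measure full curves at 8 and 24 hours, testing log(S_A/S_B) against zero across independent experiments. Compare STING phosphorylation onset at each compound's EC80, defined at a stated time. If the shifts differ, report each ratio with its hour.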